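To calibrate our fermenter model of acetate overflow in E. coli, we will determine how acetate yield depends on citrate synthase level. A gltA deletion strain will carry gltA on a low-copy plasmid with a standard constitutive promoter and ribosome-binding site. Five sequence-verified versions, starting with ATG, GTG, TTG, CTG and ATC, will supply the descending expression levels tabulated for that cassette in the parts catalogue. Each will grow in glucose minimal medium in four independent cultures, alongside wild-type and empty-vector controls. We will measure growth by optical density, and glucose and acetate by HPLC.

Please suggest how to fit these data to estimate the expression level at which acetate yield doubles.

Your fit will depend most on the expression axis, which is currently assumed. Catalogue values usually come from a reporter, and initiation depends on how the downstream coding sequence folds with the ribosome-binding site. With gltA, ATG will probably remain strongest, but the spacing, and perhaps the order of GTG and TTG, could change. Sequence verification cannot establish those levels or place them relative to wild type. Plasmid burden worries me less at low copy number, and four cultures with HPLC should resolve a twofold change in yield.

Coverage is the other risk. The three common start codons may all supply ample enzyme, while CTG and ATC probably supply very little. Without citrate synthase, E. coli needs glutamate or a related supplement, so the empty-vector deletion should not grow in this medium, and the weakest constructs may barely grow. Such cultures cannot anchor the high-acetate end of a curve. Adding glutamate would alter the metabolism you want to calibrate, so I would leave the medium alone. The doubling could well fall in a gap between constructs, though I cannot tell that in advance.

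I would measure citrate synthase activity per milligram of protein in exponential-phase extracts from these same cultures and use that, relative to wild type, as the expression axis. Calculate each yield as the slope of acetate formed against glucose consumed before glucose runs out, reporting nongrowers separately. Fit a simple decreasing curve, such as log yield against log activity over the range where yield changes, and solve for twice the wild-type yield, bootstrapping whole cultures within strains for an interval. If only two widely separated constructs straddle that value, give their activities as bounds, and if no growing strain reaches it, report that doubling was not observed.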